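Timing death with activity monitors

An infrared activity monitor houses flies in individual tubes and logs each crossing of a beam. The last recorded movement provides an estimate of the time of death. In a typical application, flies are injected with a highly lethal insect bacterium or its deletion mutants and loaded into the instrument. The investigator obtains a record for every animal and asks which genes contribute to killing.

Precise timing does not remove dose saturation. A few dozen cells may overwhelm a fly so thoroughly that a mild mutant and its parent give matching records, even while a severe mutant stands out. Before declaring a gene unnecessary, therefore, reduce the parent inoculum in threefold steps until about 5–10% of flies live. Load all strains at this dose and at triple it, verify the inocula by plating, and record long enough to capture delayed deaths. Apply log-rank tests within each dose. Separation only at the lower dose suggests a small contribution.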